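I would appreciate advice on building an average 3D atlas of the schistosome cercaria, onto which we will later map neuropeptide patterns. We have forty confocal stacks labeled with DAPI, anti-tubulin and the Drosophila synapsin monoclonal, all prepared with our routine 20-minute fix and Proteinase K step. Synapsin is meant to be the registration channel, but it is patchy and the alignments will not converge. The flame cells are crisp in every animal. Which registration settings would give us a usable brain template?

You will need new specimens before tuning the software. Proteinase K compromises synapsin labeling, most likely by removing the epitope, and averaging cannot restore anatomy that was never labeled. Tubulin is an unsafe substitute, because even light digestion often erases its neural pattern while flame cells remain crisp.

1. Prepare fresh cercariae with no protease. Extend fixation to 2 hours in 4% formaldehyde, rinse, and treat with 1% SDS in PBS for 20 minutes. Rinse again before your normal blocking and antibody steps.
2. Inspect a few animals before imaging the rest. Require a distinct cephalic neuropil, longitudinal cords, commissures and both tail cords. If the signal is low, try tyramide amplification instead of digestion.
3. Register heads separately from tails, using synapsin for an affine alignment followed by a deformable one, and then average.
4. Test each neuropeptide antibody on digested and undigested aliquots, structure by structure, since its tolerance is unknown. Any specimen destined for the atlas must remain undigested, because its placement depends on synapsin.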